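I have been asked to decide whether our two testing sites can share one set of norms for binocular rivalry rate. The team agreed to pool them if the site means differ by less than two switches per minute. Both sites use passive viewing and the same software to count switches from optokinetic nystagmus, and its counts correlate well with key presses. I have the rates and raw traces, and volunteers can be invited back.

First I must put the site difference on the scale of real switches, because that is what the margin refers to. Eye movement counts can run high for slow switchers and low for fast ones despite a strong correlation. If the software catches about two thirds of switches, a true gap of 2.4 would look like 1.6, and I could wrongly approve pooling.

My working model is M = hT + f, where M is the software's rate, T the real rate, h the share caught and f the spurious detections per minute. Support for it is slim, so I cannot borrow coefficients.

I will invite slow and fast switchers back at each site for rivalry with key presses and for replay with physical reversals. Reference switches will be changes between different exclusive percepts, placed halfway through mixed periods. Plotting software rate against reference rate, beside the identity line, gives me h as the slope and f as the intercept. Replay will help show whether sloppy pressing has flattened that slope.

Next I will match individual events in a window of roughly 1.5 seconds around the typical lag, allowing for coincidences. I will also look at whether misses concentrate among rapid switches. If they do not, a shorter filter may achieve nothing.

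Then I will compare h, f, blinks and dropouts between sites. Identical software does not guarantee identical errors, and extra false detections at the faster site could make poolable norms look different. If errors differ, each site gets its own T = (M − f)/h. Otherwise the gap is (M2 − M1)/h and the ratio is (M2 − f)/(M1 − f).

I will bootstrap volunteers through both stages and check corrected rates against the identity line in held-out data. I will recommend pooling only if the corrected interval lies wholly within two switches per minute of zero. My memo will show raw values too, and warn that the calibration may shift under passive viewing.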